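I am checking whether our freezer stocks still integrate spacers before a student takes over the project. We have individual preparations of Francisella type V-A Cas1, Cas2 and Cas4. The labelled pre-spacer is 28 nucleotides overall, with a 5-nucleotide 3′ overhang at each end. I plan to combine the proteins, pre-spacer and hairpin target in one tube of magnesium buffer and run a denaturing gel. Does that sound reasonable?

Yes, use one tube. Order of addition matters when long overhangs need trimming, because separately purified Cas1 can block Cas4's nuclease and leave nothing fit to integrate. Your pre-spacer already has the right length and overhangs, so it needs no trimming and no Cas4 pretreatment.

Combine 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Stop with EDTA and proteinase K, then run your gel. Cas4 is optional here, and a product band vouches only for Cas1 and Cas2.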